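Read hastily, a high score for ignoring a familiar distraction identifies a good learner. Yet in visual search, easily distracted people score higher partly because they have more distraction to overcome. Psychologists need distraction-free trials to separate the two. In general, a score can reward having more to begin with.

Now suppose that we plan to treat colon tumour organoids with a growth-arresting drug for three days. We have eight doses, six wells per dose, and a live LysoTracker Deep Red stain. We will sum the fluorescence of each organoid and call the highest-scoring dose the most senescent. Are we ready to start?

Here too, some subjects simply have more to work with. Senescence corresponds to learning, and living bulk to distractibility. Organoids that escape arrest grow largest, so we risk naming the least effective dose the best.

In prostate cancer spheroids, total Deep Red behaves as a viability measure. It stains the living outer layers and falls with dose, close to ATP, because the slight brightening on arrest cannot offset lost growth. For organoids that remains a suspicion, so run a pilot. Record area, mean intensity and total fluorescence, then measure ATP in the same wells. If the total and ATP descend together, with midpoints within about twofold, report the total as viability and assay senescence separately.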